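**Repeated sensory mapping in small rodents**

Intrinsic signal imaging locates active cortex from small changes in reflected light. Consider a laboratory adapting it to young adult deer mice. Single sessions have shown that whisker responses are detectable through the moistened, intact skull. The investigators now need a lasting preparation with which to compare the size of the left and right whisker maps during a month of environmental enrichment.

A map's boundary can be traced only where its covering is transparent. Cyanoacrylate and methacrylate harden spontaneously and are prone to fixed opaque spots, which can make one map seem smaller. The ultraviolet-curing adhesive NOA61 is preferable because the surgeon can perfect the layer before it solidifies.

The bone is simply cleaned and dried. EDTA confers no measurable benefit in vessel visibility, while skulls cleared with urea and detergent commonly turn cloudy within weeks.

Ten minutes after the head plate is glued, a small bead of NOA61 is placed centrally and covered with 0.15 mm glass. The remaining space is filled from the perimeter. **All bubbles must now be found under magnification and removed.** With the eyes shielded, the layer is cured for two to five minutes at 310–330 nm, avoiding prolonged heating, and then capped.

The method rests on limited work in laboratory mice, with uneven success elsewhere. Before adopting it in another species, follow a few animals weekly, recording vessel visibility and obscured area divided by window area.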